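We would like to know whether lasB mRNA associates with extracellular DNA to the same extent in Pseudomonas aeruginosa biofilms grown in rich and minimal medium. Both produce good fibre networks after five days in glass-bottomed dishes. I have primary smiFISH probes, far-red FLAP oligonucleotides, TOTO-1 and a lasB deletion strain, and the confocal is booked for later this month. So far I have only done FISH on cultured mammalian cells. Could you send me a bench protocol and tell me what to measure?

The step that matters most is a light digestion of the fibres before hybridisation. Their DNA is complexed with the RNA and excludes probes, so native biofilms could look negative in both media.

1. Gently rinse your five-day static biofilms. Do not fix or permeabilise them.
2. For each medium, prepare dishes with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I in 100 mM Tris, pH 7.5, plus 25 mM MgCl2 and supplementary CaCl2. Leave them at 37°C for 30 minutes.
3. Rinse once in nuclease-free water, then cover with fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Apply 100 µL of hybridisation mix containing primary probes already annealed to the FLAPs. Seal the dishes and keep them dark overnight at 37°C.
5. Wash carefully and apply 2 µM TOTO-1 for 15 minutes. When imaging, adjust contrast for the fibres, ignoring bright dead cells.
6. Record probe brightness and fibre continuity. After thresholding, calculate the Manders coefficient as probe intensity in eDNA-positive pixels divided by total probe intensity.
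7. Select the lowest dose that clearly labels continuous fibres in both media, probably 0.05–0.1 mg/mL. Expect severalfold more signal, with some fading and breakage at the upper end. Retain the zero-dose images to document structure.
8. At the selected dose, run the deletion strain, scrambled probes, FLAP alone and sense probes. Without digestion, blank controls prove little. Also probe ssrA, which should mark cells and leave fibres dark.
9. Compare independent biofilms using one dose, enzyme batch and set of microscope settings, because digestion itself changes the coefficient.

Be cautious with RNase controls. This RNA can resist RNase A, while DNase I followed by RNase H can erase signal simply by dissolving the network.

The approach rests on few transcripts and one laboratory strain, so trust your own titration and repeat it with each new enzyme batch. Describe your result as accessible lasB RNA in partly digested matrix.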